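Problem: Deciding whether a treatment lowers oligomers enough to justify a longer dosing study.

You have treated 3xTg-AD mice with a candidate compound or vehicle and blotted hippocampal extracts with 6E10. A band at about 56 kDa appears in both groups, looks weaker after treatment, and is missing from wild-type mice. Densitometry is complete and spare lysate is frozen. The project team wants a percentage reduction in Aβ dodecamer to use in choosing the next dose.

Action: Establish what the band is before calculating a reduction. These mice also express mutant human tau, and lysate from tau transgenics without human APP can give a 6E10 band near 55 kDa. A compound that lowers tau could therefore appear to lower oligomers, and the entire band could be misassigned. Wild-type lanes cannot reveal this because they lack every transgene.

1. Run tau-only transgenic lysate beside both treatment groups. This is the essential addition. Match age, region and extraction and, where possible, tau isoform, mutation and expression. JNPL3 and rTg4510 share the P301L mutation of 3xTg-AD.
2. Include an APP transgenic without human tau, a background-matched wild-type and synthetic Aβ.
3. Probe a duplicate, including the tau-only lane, with secondary antibody alone, since IgG heavy chain runs near 50 kDa.
4. Probe another for total human tau to compare position and abundance. A blank control lane is reassuring only if it holds at least as much tau as your samples.
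5. If the tau-only band needs the primary antibody, is absent from wild-type and comigrates with tau, suspect cross-reactivity. Exclude the matching experimental band from Aβ totals and dose selection until it is identified. Do not subtract the control signal, because tau levels differ between lines.
6. Compare tau immunodepletion with mock depletion, and test whether Aβ40 or Aβ42 end-specific antibodies recover the band. Loss after tau depletion points to tau, whereas recovery with end-specific antibodies supports Aβ.
7. Distinguish any bands confined to APP-expressing lines from APP fragments, especially C99 near 12 kDa, before counting them.

Caution: The evidence for the tau-only band is incidental and limited to the P301S line PS19, with no confirmation by depletion or mass spectrometry. Your band may still be Aβ. Report a reduction in oligomers only if these checks support that identity.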